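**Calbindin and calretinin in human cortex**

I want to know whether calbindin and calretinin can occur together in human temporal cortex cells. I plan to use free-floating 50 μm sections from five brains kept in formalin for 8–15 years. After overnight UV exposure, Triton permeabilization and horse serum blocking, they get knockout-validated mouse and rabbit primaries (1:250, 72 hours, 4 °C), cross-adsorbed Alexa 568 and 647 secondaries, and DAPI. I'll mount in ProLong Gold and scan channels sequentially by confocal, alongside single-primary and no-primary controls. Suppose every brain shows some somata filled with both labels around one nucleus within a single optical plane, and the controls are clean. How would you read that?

Two colours in one soma could come from two proteins, from one protein detected twice, or from something that fluoresces unaided. The last possibility matters in human cortex stored for years in formalin, because lipofuscin and fixation products emit broadly and overnight UV may not bleach them completely. However, they would also appear in the no-primary sections. Clean controls at matching settings, together with filled somata instead of clustered granules, make this explanation unlikely.

One protein could be detected twice if a secondary bound the wrong primary or Alexa 568 emission reached the far-red channel. Cross-adsorption and sequential scanning limit both routes, and the single-primary controls test them directly. Those controls would not reveal a primary recognizing both of these related proteins. Knockout validation addresses that risk, since a cross-reacting antibody should still stain the remaining relative in knockout brain. Different behaviour in fixed human tissue is possible, but nothing described suggests it.

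The labels might also belong to separate cells superimposed within a 50 μm section, or to terminals surrounding a soma. A confocal plane at high numerical aperture is roughly a micrometre thick, much thinner than a cell body, and terminals would form a punctate rim. Neither readily explains two labels filling the same cytoplasm around one nucleus.

Finally, prolonged fixation can mask epitopes, UV may damage them, and antibodies may not reach the middle of the section. These losses would hide double-labelled cells. They would weaken a negative result or a frequency estimate, but the question is only whether coexistence occurs.

The work should go ahead as planned. The stated result would show, with fairly high confidence, that calbindin and calretinin occur together in some human temporal cortex cells, while leaving open how common those cells are.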